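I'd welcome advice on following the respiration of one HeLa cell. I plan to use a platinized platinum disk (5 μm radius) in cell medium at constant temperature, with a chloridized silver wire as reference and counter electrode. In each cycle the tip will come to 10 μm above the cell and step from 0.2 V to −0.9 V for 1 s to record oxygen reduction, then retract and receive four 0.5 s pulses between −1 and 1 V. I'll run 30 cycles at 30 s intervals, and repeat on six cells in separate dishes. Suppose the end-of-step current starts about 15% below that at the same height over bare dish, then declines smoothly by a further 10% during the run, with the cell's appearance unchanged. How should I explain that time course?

The decline most likely reflects drift in the electrode or its height, and you should not read it as rising respiration. Even the initial 15% deficit is probably mostly geometric.

The reason is scale. As a rough estimate, a 5 μm radius disk in air-saturated medium draws about 3 nA, consuming around 8 femtomoles of oxygen per second. One HeLa cell uses a few tens of attomoles per second, roughly a hundredth of that or less. Diffusion replaces this so readily that the cell lowers oxygen at your tip by well under 1%. A further 10% fall would require an implausibly large increase in respiration.

By contrast, a surface two tip radii away substantially hinders diffusion, so the cell's height and shape affect the current, and closing the gap by roughly 3 μm could account for the whole decline. Adsorption of medium components or changes in the platinum deposit could also produce a smooth fall. Your conditioning pulses may limit fouling, but do not guarantee a stable response, and six cells would all share the same drift.

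Run the identical 30 cycles over bare dish, and record a bulk current at each retraction. A falling bulk current points to the electrode, while a fall only near the surface points to the gap. Then block respiration with antimycin A, which I would expect to change little. Measuring one cell's consumption will probably need a much smaller tip placed closer, or a sealed microchamber.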